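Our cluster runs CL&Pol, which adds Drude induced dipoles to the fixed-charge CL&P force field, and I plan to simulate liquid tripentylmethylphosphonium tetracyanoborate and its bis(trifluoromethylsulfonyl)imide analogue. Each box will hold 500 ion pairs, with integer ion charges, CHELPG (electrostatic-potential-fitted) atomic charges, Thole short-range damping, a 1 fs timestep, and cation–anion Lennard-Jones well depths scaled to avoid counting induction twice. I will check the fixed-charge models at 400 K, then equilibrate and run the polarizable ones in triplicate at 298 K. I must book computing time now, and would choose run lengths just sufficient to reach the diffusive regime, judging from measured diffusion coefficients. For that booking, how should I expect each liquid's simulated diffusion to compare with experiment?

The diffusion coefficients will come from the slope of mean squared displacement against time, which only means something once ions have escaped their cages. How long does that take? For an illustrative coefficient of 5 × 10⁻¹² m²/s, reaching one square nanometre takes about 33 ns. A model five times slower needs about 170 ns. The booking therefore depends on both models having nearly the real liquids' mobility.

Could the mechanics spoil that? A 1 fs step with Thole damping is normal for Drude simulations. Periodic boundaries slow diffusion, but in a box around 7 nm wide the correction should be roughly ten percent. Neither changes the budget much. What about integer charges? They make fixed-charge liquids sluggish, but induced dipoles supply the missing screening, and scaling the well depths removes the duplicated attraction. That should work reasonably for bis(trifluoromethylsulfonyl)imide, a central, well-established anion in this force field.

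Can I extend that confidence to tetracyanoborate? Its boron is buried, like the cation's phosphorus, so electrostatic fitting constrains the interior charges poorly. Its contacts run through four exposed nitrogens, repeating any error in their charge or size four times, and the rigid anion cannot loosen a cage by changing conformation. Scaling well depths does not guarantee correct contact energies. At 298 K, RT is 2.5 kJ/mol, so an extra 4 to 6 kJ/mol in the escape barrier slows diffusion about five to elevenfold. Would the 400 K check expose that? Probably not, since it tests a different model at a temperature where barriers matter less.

Which uncertain input can I change before paying for long runs? The anion's charges are the easiest, since another population analysis needs only one small wavefunction. No amount of sampling would correct an error in them.

Argument takes me only as far as doubting the fit, and the rest is a finding from numerical experiments with these models. With induced dipoles present, CHELPG charges tend to make tetracyanoborate anions gather together, leaving both ions around five times too sluggish. Atomic dipole moment corrected Hirshfeld (ADCH) charges remove the problem, although the reason is unsettled. The imide needs no such change.

I would therefore expect reasonable agreement for the imide and a severalfold shortfall for your present tetracyanoborate model. Replace its anion charges with ADCH values summing to minus one, retain your cation–anion scaling, and size the booking from experiment with a modest reserve. I am reasonably confident, though support is limited to a few phosphonium salts, so inspect a short polarizable trajectory for anion clustering and incorrect density before production.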